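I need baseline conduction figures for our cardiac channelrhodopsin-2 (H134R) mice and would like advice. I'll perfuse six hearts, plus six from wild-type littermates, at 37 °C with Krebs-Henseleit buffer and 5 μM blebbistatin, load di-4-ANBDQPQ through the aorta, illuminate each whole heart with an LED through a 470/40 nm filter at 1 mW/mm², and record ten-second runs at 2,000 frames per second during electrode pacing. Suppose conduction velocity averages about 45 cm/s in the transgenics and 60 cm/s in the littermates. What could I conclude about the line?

What stops me is the 470/40 nm filter, which sits on the activation peak of channelrhodopsin-2. Is 1 mW/mm² enough to matter? That is roughly 2 × 10¹⁷ photons per square centimetre per second, giving each surface channel some tens of excitations per second. H134R takes roughly 20 ms to close, so opening competes well with closing, and a substantial fraction will be active. This intensity is in the range used to pace such hearts.

Could the current fade during recording? It desensitises within tens of milliseconds, but only to a sustained plateau, which would last the whole ten seconds. Blue light penetrates only a few hundred micrometres, but that is also the layer supplying my fluorescence. Sustained depolarisation there would inactivate sodium channels and could readily slow conduction by a quarter, perhaps also causing ectopic beats or block. The littermates receive the same light but have no channel, so they cannot control for this. A real effect of expression is possible, but this comparison cannot separate it.

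I couldn't conclude that the line conducts slowly at baseline. The 45 versus 60 cm/s most likely reflects channel activation by the imaging light. I'd excite di-4-ANBDQPQ at about 625 to 640 nm, collect emission above roughly 700 nm, and repeat at the same pacing rate with blue light excluded. I'd expect the gap to shrink greatly or vanish, and to return when blue light is added. Only a difference persisting under red light should be attributed to the line's baseline physiology.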